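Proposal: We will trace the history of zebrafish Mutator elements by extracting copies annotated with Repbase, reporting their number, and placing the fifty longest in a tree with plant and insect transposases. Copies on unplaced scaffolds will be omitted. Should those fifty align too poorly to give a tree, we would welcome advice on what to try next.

Review: Membership of this dataset is decided entirely by names attached to a few reference sequences. In any collection gathered that way, the members are not independent evidence of their identity. If the reference is misidentified, sampling more of them just retrieves more of the wrong thing.

A poor alignment would tempt you to add copies or blame decay, while leaving the copy number standing. Yet Repbase's zebrafish Mutator entries themselves lack Mutator transposase support. Unless your release differs, the entire count, running to thousands, could be unfounded.

The next move is therefore back to the consensuses, whose superfamily labels cannot be assumed correct. Indeed, I would start there. Profile-align their six-frame translations to a curated set of Mutator catalytic domains, and inspect the DDE triad and adjacent conserved blocks. Confirm that known divergent Mutator elements, withheld from your references, pass this test. Put doubtful but alignable candidates in a maximum-likelihood tree, and leave unalignable ones out. Seek overlooked families with tBLASTn and hold them to the same standard. Count only what survives, and if nothing does, replace the copy number with "none confirmed", giving the raw figure in a footnote.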